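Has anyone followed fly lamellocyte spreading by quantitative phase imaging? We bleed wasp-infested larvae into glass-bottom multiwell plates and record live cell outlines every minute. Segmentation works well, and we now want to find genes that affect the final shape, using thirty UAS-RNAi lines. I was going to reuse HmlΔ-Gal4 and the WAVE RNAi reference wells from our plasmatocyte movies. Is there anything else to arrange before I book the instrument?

Change the crosses first, because HmlΔ-Gal4 is silent in lamellocytes and could give you plates of false negatives on any microscope. Drive your hairpins with Tep4-Gal4. People know it from prohemocytes, yet its activity in lamellocytes surpasses even that of the marker driver atilla-Gal4. Fill the reference wells with Rac2, Cdc42 or frl knockdowns, which turn stellate, since lamellocytes depleted of WAVE or Arp2/3 look ordinary. Efficiency can vary by target, so fix and immunostain after filming. The protein should fade from lamellocytes and remain in plasmatocytes in the same well.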